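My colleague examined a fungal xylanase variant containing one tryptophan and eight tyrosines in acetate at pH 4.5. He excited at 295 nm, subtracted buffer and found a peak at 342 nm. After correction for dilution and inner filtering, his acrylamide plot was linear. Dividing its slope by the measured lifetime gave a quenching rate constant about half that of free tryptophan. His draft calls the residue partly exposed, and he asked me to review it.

His interpretation is sound. A peak at this position can mislead when a protein is measured near pH 8, because some tyrosines have pKa values as low as 7-8. The resulting tyrosinate absorbs at 295 nm and emits at 340-345 nm, resembling a partly exposed tryptophan. Under those conditions, a tryptophan-free variant should be measured before anything is concluded.

He worked at pH 4.5, however. The ionized fraction is 1/(1 + 10^(pKa − pH)), which comes to only about 0.3% even for a pKa of 7. His tyrosines are effectively neutral, so his excitation selects tryptophan as intended. He needs no further variant or special label.

The remaining analysis follows normal practice. The peak lies between the values typical of buried residues, around 330 nm, and fully exposed ones, around 350 nm. He corrected for acrylamide's absorbance and compared rate constants, which accounts for differences in lifetime. Both measurements indicate intermediate access to solvent. He should keep his conclusion and state the pH at which it applies.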